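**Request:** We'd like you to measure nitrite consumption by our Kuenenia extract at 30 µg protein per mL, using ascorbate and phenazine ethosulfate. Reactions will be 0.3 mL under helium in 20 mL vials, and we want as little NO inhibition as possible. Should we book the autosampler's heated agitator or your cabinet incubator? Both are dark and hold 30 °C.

**Reply:** The choice turns on whether speeding up one physical process will speed up the whole assay. That works only if the process is limiting and the intervention does no offsetting harm, and a transport argument alone establishes neither.

Your extract will make only about 1 µM NO per minute, in a film that it should leave within minutes by diffusion. The agitator thus has little to offer. Moreover, although Kuenenia assays benefit from headspace, they lose activity with shaking. This is an unexplained observation with modest support, but it means that the agitator risks understating your rate.

Book the cabinet. We will stand your 20 mL vials there with enzyme-free blanks and sample over three hours, looking for a steady fall of about 75 µM nitrite per hour. We would use the agitator only after matched vials had shown it to give higher corrected rates.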